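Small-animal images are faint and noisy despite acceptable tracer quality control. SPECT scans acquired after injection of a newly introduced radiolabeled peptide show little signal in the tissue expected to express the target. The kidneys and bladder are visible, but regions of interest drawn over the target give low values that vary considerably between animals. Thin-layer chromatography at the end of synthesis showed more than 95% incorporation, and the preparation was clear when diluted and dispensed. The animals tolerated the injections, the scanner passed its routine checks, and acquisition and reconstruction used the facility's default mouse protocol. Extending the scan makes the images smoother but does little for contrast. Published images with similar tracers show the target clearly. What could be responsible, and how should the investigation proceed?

The likeliest cause is receptor saturation by unlabeled peptide. Mouse SPECT needs high activity, and 30 MBq at 10 MBq/nmol delivers 3 nmol, whereas many targets are best imaged with 10 to 200 pmol.

Calculate the injected mass and compare it with the published studies. Then count excised target, blood, muscle, kidneys and tail. Good uptake in the counter points to the imaging, while poor uptake points to the dose, tracer or model.

1. If the mass is high, compare the current dose, a tenth of it and a blocked group, with four mice each. If less works better, label less precursor or remove the excess by HPLC. If the mass is already very low, test adding some cold peptide, since a little can improve uptake, probably by occupying binding sites elsewhere.
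2. The peptide may be damaged, since TLC misses oxidation and radiolysis. Check radio-HPLC at injection time and cell binding, and add ascorbate or reduce heating if needed.
3. Injections may be incomplete, explaining the variability. Measure syringe residuals and tails, and use a catheter and 0.1% albumin in the diluent. Count the emptied vial too, since ordinary glass can keep most of a few micrograms of peptide despite good TLC. If it does, use silanized glass.
4. The model may lack the target. Confirm expression and binding to that species' receptor.
5. The default protocol may be unsuitable. Check the energy window, collimator and small-volume recovery with a phantom containing the same isotope.

If all are satisfactory, look for rapid breakdown in plasma at 5 to 15 minutes, try other imaging times, and run an established tracer as a positive control.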